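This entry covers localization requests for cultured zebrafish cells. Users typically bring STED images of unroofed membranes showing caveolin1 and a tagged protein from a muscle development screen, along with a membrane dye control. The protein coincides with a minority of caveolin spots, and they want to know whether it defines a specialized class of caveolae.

Caveolae often sit so close to clathrin coats that STED merges their signals.

1. Stain clathrin alongside both proteins on one coverslip, because membrane dyes and randomized positions cannot reveal this adjacency.
2. Score each caveola separately, because a subset marker and a clathrin protein can both reach roughly 20% overall.
3. Compare caveolae within and beyond 100–150 nm of clathrin edges, because spillover fades with distance. Vary this boundary, which is unvalidated.
4. Require above-chance signal in the distant group, because overlap confined to clathrin's neighbors cannot establish a specialized class.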